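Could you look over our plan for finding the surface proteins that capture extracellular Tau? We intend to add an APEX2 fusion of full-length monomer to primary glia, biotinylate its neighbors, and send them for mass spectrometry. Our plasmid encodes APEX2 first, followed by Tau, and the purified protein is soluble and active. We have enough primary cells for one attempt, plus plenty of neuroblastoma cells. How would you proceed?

Save the primary cells until you have made a version with APEX2 at Tau's C-terminus. Your design leaves the heparin-binding repeats intact, but an enzyme of about 27 kDa at the N-terminus can still abolish cell binding. It apparently shields a membrane-binding region there. Solubility and activity will not reveal this, and you could mistake an empty protein list for the absence of a receptor. Do not count on a longer linker or extra protein to fix it.

1. Purify the new C-terminal fusion, your existing fusion, and APEX2 alone.
2. Apply all three to neuroblastoma cells at matching molar concentrations below, at, and above 200 nM. Incubate for 30 minutes at 4 °C in serum-free medium, then wash cold.
3. Immunoblot the retained protein beside the inputs. If you prefer a peroxidase readout, divide by each preparation's specific activity so that a weak enzyme does not look like a weak binder.
4. Subtract the APEX2-only signal from each fusion's signal at every dose. Take forward the construct whose difference grows with concentration, which I expect to be the C-terminal one. A single flat curve points to tag interference. Two flat curves call for testing untagged Tau before you conclude that binding sites are absent.
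5. Label the glia using the validated fusion, biotin-phenol, and peroxide. Treat a parallel culture with free APEX2, and look for proteins enriched over that control.
6. Confirm candidates by co-immunoprecipitation with enzyme-free Tau, binding to purified ectodomains, and knockdown followed by an uptake assay. Check heparan sulfate dependence in your glia too, because heparin's effect varies among cell types.

The masking explanation has not been demonstrated directly, and support for the orientation effect is limited to one tag on full-length monomer in one cell line. Your pilot titration will show whether it holds for your reagents.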